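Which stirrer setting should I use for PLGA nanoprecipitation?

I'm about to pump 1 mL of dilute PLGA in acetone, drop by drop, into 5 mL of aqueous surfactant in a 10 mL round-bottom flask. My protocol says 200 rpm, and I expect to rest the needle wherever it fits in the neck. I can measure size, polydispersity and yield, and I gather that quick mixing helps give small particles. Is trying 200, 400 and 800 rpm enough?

Vary the needle height too, and hold it with a clamp. For single small drops in 5 mL of 70% ethanol, a 3.5 cm fall at 400–800 rpm is worth roughly a factor of five to eight in mixing speed over a surface feed. Going from 400 to 800 rpm is worth about three to five, so a loosely placed needle could swamp your comparison. At 200 rpm that fall is no help, so move up to 400 first.

Whether the gain survives a sustained polymer feed is unknown, which is why you should test in your own flask. Film base entering acidified indicator, four times from the surface and four times from 3.5 cm. Favour the raised position if its lead exceeds the run-to-run variation. Failing that, try both at 800 rpm, and work with speed alone if they remain alike.

Next, make PLGA batches at the promising settings, keeping pump rate and needle bore unchanged. Pick by size, polydispersity and yield together, since the fastest mixing need not give the best batch. If you can't film the mixing, begin with the tip 1.75 cm above the liquid at 400 rpm.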